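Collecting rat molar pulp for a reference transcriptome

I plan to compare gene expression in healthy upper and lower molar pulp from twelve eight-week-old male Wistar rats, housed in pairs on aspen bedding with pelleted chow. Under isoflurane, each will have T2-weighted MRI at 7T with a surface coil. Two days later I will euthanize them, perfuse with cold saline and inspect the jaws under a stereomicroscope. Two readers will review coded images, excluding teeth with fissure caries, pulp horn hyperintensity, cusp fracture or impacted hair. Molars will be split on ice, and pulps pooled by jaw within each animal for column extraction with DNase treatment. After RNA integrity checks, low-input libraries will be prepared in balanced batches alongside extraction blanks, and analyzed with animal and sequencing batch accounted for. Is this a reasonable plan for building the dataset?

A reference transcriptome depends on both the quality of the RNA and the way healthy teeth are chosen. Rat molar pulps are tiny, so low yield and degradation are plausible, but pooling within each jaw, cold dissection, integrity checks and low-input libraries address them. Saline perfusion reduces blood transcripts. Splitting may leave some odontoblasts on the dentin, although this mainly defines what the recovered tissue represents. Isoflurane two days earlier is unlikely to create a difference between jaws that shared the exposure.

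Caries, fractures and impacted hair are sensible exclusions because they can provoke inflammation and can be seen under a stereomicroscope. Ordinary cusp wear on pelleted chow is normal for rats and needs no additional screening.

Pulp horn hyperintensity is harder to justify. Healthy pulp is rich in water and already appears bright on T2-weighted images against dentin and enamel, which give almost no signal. What matters is whether a horn that stands out from the remaining pulp is abnormal in an eight-week-old rat. General principles leave that open, but experimental results indicate that sound young rat molars nearly always have T2-bright horns, without inflammatory cells. The cause is unproven and the evidence comes from a narrow range of animals. Even so, applying this criterion would probably eliminate most of the healthy teeth and leave many jaws with no pulp to extract.

Delete horn hyperintensity from the exclusion list before collection starts, and add one small confirmation in your own colony. Scan the first two rats as planned, and have both readers record horn brightness in all 24 molars without rejecting any for it. Two days later, perfuse the animals and score each tooth under the stereomicroscope for fissure caries, cusp fracture and impacted hair, without looking at the scans. Then match the two records. If most visibly sound teeth have bright horns, you are seeing the expected normal appearance.

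In all twelve rats, keep every molar that passes those three visual criteria, however bright its horns. Split the teeth on ice, pool up to six pulps per jaw within each animal, and continue with extraction and sequencing as planned.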